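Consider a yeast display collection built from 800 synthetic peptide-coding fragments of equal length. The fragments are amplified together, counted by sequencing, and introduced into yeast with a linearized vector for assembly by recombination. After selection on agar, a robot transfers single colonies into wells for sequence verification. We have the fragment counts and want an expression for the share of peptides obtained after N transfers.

First measure each design's frequency, p, among the plated transformants, since these are what the robot samples. Scrape representative plates bearing far more than N independent colonies, sequence their plasmids with minimal amplification, and keep companion plates for transfers.

To see why, let a be a design's amplicon frequency and w its relative success through assembly, uptake and growth. Then p = a·w / Σ(a·w). Substituting a for p assumes that w is constant, which equal lengths do not guarantee.

A transfer yields a pure, readable clone with probability u, and that clone is perfect with probability q. Estimate both from individually sequenced pilot colonies. One transfer captures a given design with probability u·p·q, so N independent transfers all miss it with probability (1 − u·p·q)^N. Expected coverage is therefore the average of 1 − (1 − u·p·q)^N over all 800 designs, with undetected designs contributing zero.

For tiny p, the term approximates N·u·p·q, which stays tiny when N doubles. Such designs need remaking. Coverage may be only half, or close to the amplicon best case, and no established correction factor predicts which.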